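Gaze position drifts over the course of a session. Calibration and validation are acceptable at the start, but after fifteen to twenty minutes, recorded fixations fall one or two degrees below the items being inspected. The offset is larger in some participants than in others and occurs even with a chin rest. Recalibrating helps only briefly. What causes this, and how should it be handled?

The likeliest cause is fatigue. A drooping upper eyelid hides the top of the pupil, shifting its estimated center downward, and recalibration cannot hold while the lid keeps moving. Compare the eye image at the start and after twenty minutes to separate the main possibilities:

1. If the lid or lashes overlap the pupil, use ellipse fitting if available, move the camera lower, and ask participants to avoid mascara. Set their eyes level with the top quarter of the screen.
2. If the pupil has changed size, its center may have shifted too. Keep the room moderately lit, allow five minutes of adaptation, and calibrate at the task's background luminance.
3. If the whole eye has moved in the image, the participant is probably slumping or pivoting on the chin rest. Add a forehead support, adjust the chair, and tighten the mounts.

Whichever you find, run blocks of five to eight minutes, each followed by a minute's rest and recalibration. Check a fixation point every few trials, and rest and recalibrate when error repeatedly exceeds one degree. If drift persists, split the session.

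For existing data, estimate each participant's offset over time from known fixation locations, such as the pretrial cross, and subtract a running median. Check the correction at other screen positions, and exclude blocks where neighboring items remain indistinguishable.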